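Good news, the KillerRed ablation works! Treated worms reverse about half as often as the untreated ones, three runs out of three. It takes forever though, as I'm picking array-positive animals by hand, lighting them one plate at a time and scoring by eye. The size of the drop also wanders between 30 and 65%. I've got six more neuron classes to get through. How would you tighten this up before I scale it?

I'd first standardise the light dose and automate scoring, since both should save time and reduce scatter. Some of that spread is probably array mosaicism, and some is ordinary counting noise.

- Illuminate several plates together with a green or yellow LED array, around 560 to 590 nm. Measure irradiance at each position, control heating, and run one exposure series to find the shortest time giving the full effect.
- Film about 10 worms per plate and count reversals with Tierpsy or WormLab, checked against a few hand-scored videos. Start with five plates per condition on each of three days, treating plates as replicates.
- Fix age, recovery time and time off food, because reversal rates fall steeply during the first 15 minutes or so off food.
- Build the new lines with antibiotic selection to eliminate most picking. Integration reduces mosaicism too, but takes weeks with outcrossing, so reserve it for lines you'll reuse heavily.
- Include lit and unlit non-transgenic worms as well as unlit transgenics, to separate ablation from effects of light or the array.

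Confirm killing for each neuron class with a separate GFP marker the next day, since KillerRed bleaches and lost red signal doesn't prove death. If a class resists, try membrane-targeted miniSOG or split caspase. In touch neurons, miniSOG may slow crawling even unlit and so mask an ablation effect, though this may not hold for every line. Before trusting a null there, compare unlit carriers' speed with non-transgenics, using undisturbed hermaphrodites on food, where slowing shows best. Check the CGC before building anything, as ablation strains may already exist for some of your six.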